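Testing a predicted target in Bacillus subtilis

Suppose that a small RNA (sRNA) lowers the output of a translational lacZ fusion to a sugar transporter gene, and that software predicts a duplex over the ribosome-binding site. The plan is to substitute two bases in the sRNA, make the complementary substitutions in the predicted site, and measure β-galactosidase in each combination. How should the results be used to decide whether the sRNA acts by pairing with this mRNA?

Look for a switch in specificity, in which the original fusion responds only to wild-type sRNA and the altered fusion only to the mutant. A clean switch establishes pairing. Its absence does not exclude pairing, especially when the same sRNA bases match a second place in the mRNA.

This is known for one mutant of E. coli OxyS, overexpressed from a plasmid and tested on nusG translational reporters. Compensating the top site gives no rescue and leaves slight wild-type repression, whereas compensating both sites switches specificity. The likely reason is that both sites pair, so a single repair leaves one duplex broken. Your Bacillus pair may behave differently, so follow these steps if rescue fails.

1. Check that the mutant sRNA accumulates, for example by northern blot. If it does not, redesign it, because no target change can rescue a missing RNA.
2. Search the nearby mRNA for another match to the sRNA segment that you mutated, using its wild-type form. Include the region upstream of the ribosome-binding site.
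3. If there is a match, build two more fusions, one compensated at that site alone and one at both sites. The combined fusion matters most, since each single change can fail.
4. Assay the unaltered fusion, both single-site fusions and the combined fusion with empty vector, wild-type sRNA and mutant sRNA. This makes twelve strains.
5. Calculate fold repression as activity with empty vector divided by activity with sRNA, always within one fusion. Leader mutations can shift basal expression.
6. Look for a switch in any altered fusion. A switch in the combined fusion establishes pairing without proving that the second site is bound.

If nothing switches, leave the question open, examine sRNA levels, leader folding and indirect regulation, and try another compensatory pair at the top site. If any altered fusion switches, accept direct pairing.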